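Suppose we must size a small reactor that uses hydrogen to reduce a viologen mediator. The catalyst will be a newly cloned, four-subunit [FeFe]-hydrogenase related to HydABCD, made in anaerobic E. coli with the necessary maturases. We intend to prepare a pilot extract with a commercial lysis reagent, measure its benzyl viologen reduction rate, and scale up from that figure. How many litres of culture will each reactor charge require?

Let R be the required rate, P the milligrams of extract protein per litre of culture, and a the activity per milligram under reactor conditions. The culture volume is V = R/(Pa).

Every extract has passed through lysis, so a = cf, where c is the activity per milligram that the cells originally supplied and f is the fraction surviving extraction. A single assay cannot separate these factors. Neither can protein recovery: HydABCD remains purifiable after B-PER treatment, although protected sonication gives more than forty times the dye activity. At equal protein yield, such a loss would inflate V by the same factor.

Nor can we borrow that factor as a correction, since some hydrogenases stay highly active in detergent. But two halves of one pellet share c, so the ratio of their specific activities estimates the ratio of their surviving fractions. The procedure follows from this.

First, split the pellet and equalise gas protection, with nitrogen-saturated buffers and argon-flushed pellets, suspensions and extracts. Treat one half with the intended detergent reagent.

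Second, give the other half the entire treatment that yields active HydABCD. For each 5 L of culture represented, use 50 mL of 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN. Add lysozyme and DNase I, and apply 5-second pulses at 20% amplitude, separated by 5-second gaps, over 40 minutes.

Third, clear each extract and calculate a as the benzyl viologen rate under hydrogen, minus the rate in nitrogen-saturated buffer, divided by protein mass.

Fourth, compare buffers with and without fresh dithionite, which appears to prolong the activity of certain hydrogenases. Check beforehand that any nickel resin tolerates it.

If detergent gives a clearly smaller a, adopt sonication and calculate V from that extract. Otherwise, size the culture from the detergent extract, confirming activity after any column step.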